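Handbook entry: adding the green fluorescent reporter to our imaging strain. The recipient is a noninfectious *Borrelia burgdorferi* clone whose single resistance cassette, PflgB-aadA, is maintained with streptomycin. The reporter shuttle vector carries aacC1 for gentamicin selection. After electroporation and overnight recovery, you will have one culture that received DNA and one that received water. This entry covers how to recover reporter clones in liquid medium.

1. Check the recipient's marker. The PflgB-aphI kanamycin cassette can raise gentamicin tolerance about fourfold, so its carriers need at least 80 µg/mL, verified beforehand. This recipient has only a streptomycin marker, so ordinary dosing applies.
2. Add the usual 40 µg/mL gentamicin to select the vector, with 100 µg/mL streptomycin to maintain the existing marker.
3. Incubate the water control equally long at the same density, because it shows whether untransformed cells are suppressed.
4. Check clones by PCR, since growth alone does not prove that the reporter is present.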